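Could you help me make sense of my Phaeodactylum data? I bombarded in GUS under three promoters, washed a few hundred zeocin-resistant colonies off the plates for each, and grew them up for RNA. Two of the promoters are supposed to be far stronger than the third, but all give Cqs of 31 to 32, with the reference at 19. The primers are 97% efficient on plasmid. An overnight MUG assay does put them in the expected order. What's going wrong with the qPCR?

Most likely you are amplifying residual DNA. Bombardment often integrates many copies, so all three pools could give a similar background that hides a scarce transcript. Overnight MUG can detect very little expression, and efficiency on plasmid won't reveal this problem.

Run no-RT, water and wild-type cDNA controls with melt curves. If only the no-RT matches your samples, treat with DNase in solution, repurify and aim for a gap of at least five cycles. If water or wild type amplifies, suspect contamination or nonspecific product, and change reagents or primers.

If all are clean, try more RNA from exponential cultures, oligo(dT) priming and an amplicon near the 3' end. Should that stay marginal, rank the promoters by a MUG time course normalised to protein.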